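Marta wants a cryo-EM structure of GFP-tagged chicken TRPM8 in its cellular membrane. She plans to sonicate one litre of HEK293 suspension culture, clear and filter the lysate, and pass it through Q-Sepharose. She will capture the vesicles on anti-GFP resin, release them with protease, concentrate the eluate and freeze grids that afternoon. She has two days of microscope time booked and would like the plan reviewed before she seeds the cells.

Grids frozen straight from that eluate could make a workable sample look hopeless. Avian TRPM8 vesicles from HEK293 cells give poor signal-to-noise after affinity capture alone, so Marta risks both her preparation and her booking. Adding size exclusion chromatography greatly improves contrast and the distribution of the sample on the grid.

Her plan is sound as far as elution. From there, keeping everything cold, she should concentrate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin at 10,000g for 2 minutes at 4 °C. The supernatant goes onto a Superose 6 Increase 10/300 column equilibrated in elution buffer. The fractions to keep are those of the void peak, typically at 8.5–9 ml, because that is where the vesicles emerge. She should bring this pool to about 30 µl in a 0.5 ml, 100 kDa filter, hold it on ice and make grids immediately.

The reason for the improvement is unsettled, but she does not need it to benefit. She should add the column and freeze the reconcentrated void peak.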